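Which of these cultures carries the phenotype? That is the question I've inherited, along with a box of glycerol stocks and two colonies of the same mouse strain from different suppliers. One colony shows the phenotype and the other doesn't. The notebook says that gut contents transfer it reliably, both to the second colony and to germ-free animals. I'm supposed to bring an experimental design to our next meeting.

My first instinct is to reuse those recipients. But they were given an entire ecosystem, and I'd be giving them one organism. If it needs help from species that neither recipient carries, I'll cross off the very thing I'm looking for.

The likeliest place to find those helpers is the affected colony itself. So I need an antibiotic that switches off the phenotype there, knocks down my candidates, and leaves some of the community standing. I'll verify that by sequencing and make sure the phenotype doesn't creep back within the assay window. Without lasting suppression, this design is out.

Then I withdraw the drug and give each group one culture by gavage for eight consecutive days. Two more groups from that colony get saline, one after the antibiotic and one never treated. My score is (isolate − antibiotic-only) / (untreated − antibiotic-only).

The helper explanation isn't proven, since poor engraftment could look similar. When I later try hits in the other recipients, I'll measure colonization too, and a negative there won't remove them from my list.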